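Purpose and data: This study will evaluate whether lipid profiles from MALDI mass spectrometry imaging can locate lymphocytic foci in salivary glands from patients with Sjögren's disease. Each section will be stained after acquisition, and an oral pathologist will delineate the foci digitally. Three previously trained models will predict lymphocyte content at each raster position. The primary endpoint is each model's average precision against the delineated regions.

Rationale: Complete foci may be absent from the delineations. Assigning negative status to all remaining positions would count their correct detection as error, so a reference audit will precede ranking.

Sampling: Every section is eligible, even if nothing was delineated. Undelineated positions exceeding the section's Q3 + 1.5 × IQR under any model will form the disputed set. Controls will comprise an equally large random set of other positions and a sample from delineated foci.

Reading: An independent pathologist, unaware of set membership and model output, will view the corresponding histology crops in random order and assign infiltration grades of 1 to 3. Grade 3 is prespecified as positive.

Inference: Omission will be inferred if disputed positions surpass random controls on a one-sided rank-sum test and have grades similar to delineated foci.

Reporting: Average precision will be given under initial labels, after correcting individually read positions, and after excluding disputed positions. A best model will be named only if the rankings agree. Foci that all models miss may remain hidden, so adjacent sections will be reserved for CD3 and CD20 staining.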